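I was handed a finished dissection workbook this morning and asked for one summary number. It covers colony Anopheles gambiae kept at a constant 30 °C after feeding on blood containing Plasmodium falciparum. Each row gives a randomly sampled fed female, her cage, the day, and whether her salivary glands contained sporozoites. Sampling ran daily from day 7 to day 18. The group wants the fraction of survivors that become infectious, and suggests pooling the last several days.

These rows record salivary glands, so the stage I am asked about was observed directly. The temperature would worry me if I had only midgut counts. Above 28 °C, many infections that get as far as oocysts go no further, and treating them all as future gland infections gives a large overestimate. Here, any such mosquito is already entered as a negative. Applying a conversion factor would subtract the same loss again, so I will pool the late samples as suggested.

First, I will check for unreadable or missing glands, leave those rows out of the denominator, and note how many there are.

Second, I will plot positives divided by the number examined for each day, with binomial intervals. At this temperature, about nine-tenths of successful infections should have reached the glands by around day 11. Sampling through day 18 ought to cover the plateau comfortably.

Third, I will take days 14 to 18 as my window, choosing it from that expected timing so that I am not tempted by the highest points. I will make sure the plot is level there. If it were still rising, I would have to describe my number as a likely underestimate.

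Fourth, I will add up the positives in the window and divide by all the females scored in it. Summing counts keeps a day with few dissections from getting too much weight. I will give a 95% binomial interval, or use an interval that allows for clustering if the cages differ.

Finally, I will label the result as plateau sporozoite prevalence among surviving fed females of this colony at a constant 30 °C. Survival and transmission per bite are separate questions. The pooled proportion answers the one I was given, and it needs no adjustment.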